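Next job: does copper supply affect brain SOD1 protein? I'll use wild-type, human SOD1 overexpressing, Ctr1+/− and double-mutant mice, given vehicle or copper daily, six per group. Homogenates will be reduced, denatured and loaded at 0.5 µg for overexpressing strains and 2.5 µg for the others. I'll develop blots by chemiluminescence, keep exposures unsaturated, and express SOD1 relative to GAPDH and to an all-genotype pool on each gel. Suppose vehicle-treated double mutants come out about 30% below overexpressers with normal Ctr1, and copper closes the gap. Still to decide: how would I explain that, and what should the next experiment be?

A newly made SOD1 molecule binds zinc, receives copper from CCS and forms its disulfide bond, becoming a very stable dimer. With SOD1 overproduced and copper import reduced, more molecules wait in immature forms that are easier to unfold and degrade. Extra copper would let more of them mature. After reduction and denaturation, the blot should detect them regardless of their former metal content.

GAPDH could mislead if it responded to copper status. However, it would have to rise by about 43% in double mutants and return to baseline with copper to explain the whole pattern. That is unlikely for an abundant, copper-independent enzyme under partial transporter loss, and a total protein stain would readily check it. Both compared groups overexpress SOD1 and are loaded at 0.5 µg, so overexpression itself and the different loading of other strains do not explain the gap.

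The likeliest explanation is that limited copper reduces SOD1 maturation and stability, and supplementation restores them. The next experiment should measure SOD1 copper content and activity per unit of SOD1 protein in the same groups, alongside mRNA and soluble versus insoluble protein. Lower metallation with unchanged mRNA, rescued by copper, would support this reading, and isotope labelling could then test for faster turnover.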